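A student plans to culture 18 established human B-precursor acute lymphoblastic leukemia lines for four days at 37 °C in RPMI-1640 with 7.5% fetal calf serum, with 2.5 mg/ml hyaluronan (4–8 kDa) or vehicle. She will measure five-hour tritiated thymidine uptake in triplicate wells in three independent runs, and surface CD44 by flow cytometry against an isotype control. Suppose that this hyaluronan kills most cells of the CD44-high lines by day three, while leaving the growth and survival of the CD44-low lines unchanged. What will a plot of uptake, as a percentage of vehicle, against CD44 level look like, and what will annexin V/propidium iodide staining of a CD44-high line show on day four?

Thymidine uptake per well reflects how many living cells are making DNA during the pulse. If most cells in a CD44-high line are dead by day three, few remain to incorporate label on day four, while the vehicle wells have continued to expand. The CD44-low lines grow and survive normally, so their treated and vehicle wells should give similar counts.

Survivors could regrow and obscure the loss, but they have only about a day, enough for roughly one doubling at most, and the controls are also dividing. Crowding in the vehicle wells could narrow the gap, although it would have to be severe to conceal the death of most treated cells.

Long-term culture may also have given these lines a sensitivity that fresh patient blasts lack. That would matter for a clinical claim, but the prediction concerns the lines themselves, in which killing is given, so it changes neither readout.

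The plot will therefore show an inverse relationship, with CD44-low lines near 100% of vehicle and CD44-high lines far below, approaching background where killing is nearly complete. Whether the points form a slope, a step or two clusters depends on the lines with intermediate CD44, whose behaviour is not specified. On day four, a treated CD44-high line will show mostly annexin V-positive, propidium iodide-positive cells, a reduced double-negative viable population and probably few cells positive for annexin V alone, while vehicle cells remain largely double-negative. The scatter gate should include shrunken dead cells so that they are counted. Double positivity this late confirms death but cannot distinguish primary necrosis from completed apoptosis, because annexin V reaches internal phosphatidylserine once the membrane ruptures.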